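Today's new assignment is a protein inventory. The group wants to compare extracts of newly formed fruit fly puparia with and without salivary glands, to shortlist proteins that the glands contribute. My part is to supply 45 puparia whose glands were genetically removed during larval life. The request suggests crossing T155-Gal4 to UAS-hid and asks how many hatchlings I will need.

First I must replace T155 with GawB-derived hsp70-Gal4, left unshocked. T155, like AB1, C147 and 34B, yields no live larvae with hid, probably because it also acts somewhere essential. The hsp70 line runs constitutively in larval glands, so it can remove them and still give me puparia to extract.

After verifying the construct, I'll use UAS-nuclear-GFP to check for gland-only signal in every instar. Then I'll cross the driver to UAS-hid plus that reporter. Cultures will live at 25°C and never reach 30°C, since heat could induce hid everywhere. Their food will be freshly mixed yeast paste, about half dry yeast and half water, kept moist. Before harvesting, I need to see glands missing in hid larvae and present in identically fed reporter-only controls, with no stray green nuclei.

There is no established yield, so I'll measure the pupariating fraction in a small batch and divide 45 by its lower confidence limit to get my minimum hatchling count. The protein shortlist stays provisional, because nonessential tissues could be affected too.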